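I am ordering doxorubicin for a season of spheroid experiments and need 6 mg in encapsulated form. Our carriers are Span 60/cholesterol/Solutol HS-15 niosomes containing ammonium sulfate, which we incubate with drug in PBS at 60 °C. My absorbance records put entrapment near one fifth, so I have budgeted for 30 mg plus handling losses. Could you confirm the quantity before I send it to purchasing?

Fix the loading before ordering, because you may need only about 10 mg plus losses. Heat apparently empties these niosomes' gradient, and pH 9 Tris roughly doubles unheated entrapment relative to PBS. Exchange a pilot batch into 0.1 M Tris, pH 9.0, add one volume of 1 mg/mL drug in saline per nine of vesicles, and leave it dark at room temperature for about an hour. Include Tris-filled vesicles, since some uptake is independent of the gradient, and a vesicle-free precipitation control. Evidence is sparse, so divide 6 mg by your own pilot's entrapped fraction.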